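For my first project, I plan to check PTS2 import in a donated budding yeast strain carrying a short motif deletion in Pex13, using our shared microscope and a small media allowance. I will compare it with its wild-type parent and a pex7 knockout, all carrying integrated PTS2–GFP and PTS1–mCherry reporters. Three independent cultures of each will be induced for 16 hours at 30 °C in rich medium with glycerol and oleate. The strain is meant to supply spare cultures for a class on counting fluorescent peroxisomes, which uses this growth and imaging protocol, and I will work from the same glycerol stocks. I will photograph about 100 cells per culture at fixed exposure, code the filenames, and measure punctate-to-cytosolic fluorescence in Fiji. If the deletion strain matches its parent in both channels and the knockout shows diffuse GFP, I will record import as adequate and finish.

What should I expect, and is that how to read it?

Your controls should be easy to tell apart. The parent should show green and red puncta in the same places, while the pex7 knockout should keep its red puncta and have diffuse GFP. The deletion strain is harder to predict without knowing the motif. Pex13 serves both import routes, but a short deletion could affect Pex7 docking selectively, so normal mCherry with partly or wholly cytosolic GFP is a real possibility.

The strongest reason to doubt a match is that 16 hours gives a slow importer time to catch up. A shorter induction or heavier reporter expression might reveal a defect that this endpoint hides. Oleate also induces thiolase, which uses the same receptor as your GFP reporter, so the result depends on how heavily the pathway is loaded. That would matter if you were claiming the motif is dispensable. However, the class will use the same stocks, medium, timing and imaging, so a defect that stays hidden in your test should stay hidden in theirs.

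Poor growth on oleate could distort the comparison, but glycerol and the rich medium should sustain even the knockout. Differences in reporter brightness are limited by integration and largely absorbed by the punctate-to-cytosolic ratio. The red channel shows whether peroxisomes are present when the green is diffuse, and the knockout shows whether green puncta really depend on PTS2 import. Coded filenames guard against biased scoring. Three cultures, treated as three replicates, could miss a slight difference but should reveal one large enough to spoil a counting exercise.

Go ahead as planned. If the deletion strain matches its parent in both channels and the knockout shows diffuse GFP, record import as adequate under the class protocol and finish. If it is clearly more diffuse than the parent, report that it is unsuitable as an interchangeable spare.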